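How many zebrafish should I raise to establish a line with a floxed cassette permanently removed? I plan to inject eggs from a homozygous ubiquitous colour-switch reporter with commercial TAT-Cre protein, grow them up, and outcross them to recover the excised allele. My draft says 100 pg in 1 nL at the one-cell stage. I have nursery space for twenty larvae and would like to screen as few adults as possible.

Borrowing 100 pg from mRNA practice would probably fill your nursery with unrecombined fish. Protein is never replenished, and it takes about 1 ng. Load 1 µg/µL and inject 1 nL into the cell, erring towards 2 ng, because 0.5 ng gives mostly mosaics. Roughly two thirds of carriers should be healthy and fully converted, so inject forty. At four days, choose up to twenty with uniform new colour and none of the old. Those are your best candidates, although body fluorescence does not prove germline excision, so confirm it in their offspring.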